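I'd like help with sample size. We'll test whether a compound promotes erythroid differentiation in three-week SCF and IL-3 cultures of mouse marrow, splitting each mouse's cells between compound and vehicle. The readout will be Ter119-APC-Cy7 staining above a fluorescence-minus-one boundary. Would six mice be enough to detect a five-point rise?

Variation between mice would worry most people, but your paired design largely handles it. I'm more concerned that your baseline removes a reagent completely, which lets its incidental effects pass as specific ones. Similarly, vortices in a well fed with acid and base get attributed to the surfactant being made there, although the feeds produce them without it, possibly through buoyancy.

Your incidental effect is nonspecific antibody binding by mast cells, which are abundant at three weeks. They will look dimly Ter119-positive, so a compound favouring them could seem erythropoietic however many mice you use.

Choose the sample size from a properly gated pilot. For each treatment, run the full panel with anti-Ter119 replaced by its APC-Cy7 isotype control at equal concentration. Suppress the binding in all tubes with titrated heparin plus Fc block, set the boundary above the isotype's dim population, and calculate from the paired differences that remain.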